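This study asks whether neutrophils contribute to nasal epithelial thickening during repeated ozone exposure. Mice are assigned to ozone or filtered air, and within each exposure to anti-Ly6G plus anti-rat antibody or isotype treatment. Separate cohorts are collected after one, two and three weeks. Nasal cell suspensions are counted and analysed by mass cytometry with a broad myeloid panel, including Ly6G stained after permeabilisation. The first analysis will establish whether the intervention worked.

Depletion is conventionally assessed by merging all neutrophil clusters, which conceals the identity of the cells removed. Prolonged treatment may hold down nasal Siglec-F+ neutrophils while reducing Siglec-F− neutrophils erratically, whichever instrument counts them.

We will therefore include Siglec-F in the panel and retain two populations within live CD11b+ Ly6G+ singlets. A Siglec-F+ cluster will be considered for annotation as eosinophils only if it lacks Ly6G. Absolute numbers will be obtained by multiplying each population's share of live events by the sample's live cell yield.

For every population, week and exposure, we will estimate percentage loss as 100 × (1 − treated mean / matched isotype mean), bootstrapping mice for confidence intervals. Totals will appear alongside, but each population must meet the success criterion independently.

Because support for unequal depletion is sparse and varies among laboratories, we will examine its direction and size under ozone without presuming either.

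Conclusions about thickening will name the populations reduced and the weeks concerned. A null result will leave the role of any persisting population unresolved.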